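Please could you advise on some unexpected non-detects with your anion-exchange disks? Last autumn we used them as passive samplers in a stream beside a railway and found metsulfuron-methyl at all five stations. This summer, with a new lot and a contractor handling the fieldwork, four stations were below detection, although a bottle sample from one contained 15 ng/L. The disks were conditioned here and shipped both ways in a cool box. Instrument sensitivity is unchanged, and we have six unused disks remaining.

My first suspicion is that the disks dried out between conditioning and deployment, which can sharply reduce uptake. However, one bottle sample could have caught a brief pulse, so lower concentrations remain possible. I would check these in order:

- Ask the contractor for photographs and records showing whether the disks arrived wet, how long they waited in air, and whether they stayed submerged and came back cold. In future, ship them under ultrapure water in sealed containers, opened only at the stream.
- Confirm that exposure times and membrane use matched last autumn's, and that the disks came back intact. Bare Empore-type anion-exchange disks can start deteriorating after about a week in fast water, making them hard to process. Keep bare exposures to one to four days, and use a polyethersulfone membrane for longer ones.
- Compare spraying dates, rainfall and flow between the two campaigns. A dry summer may produce little runoff, while sluggish water and fouling slow uptake. Higher sulfate or nitrate levels can also compete for exchange sites.
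- Test the new lot and your extraction together. Metsulfuron-methyl hydrolyses in acid, so acidic eluates should be kept cool and processed promptly.

Condition your six disks and use them in three pairs, loading each with 50 ng of metsulfuron-methyl in 250 mL of water. Use clean water for the first pair and stream water for the second, measuring its background too. Let the third pair dry before loading it with spiked clean water. Analyse both filtrates and eluates, alongside spiked eluent taken through your evaporation step.

Breakthrough in the first pair implicates the lot or conditioning. Breakthrough only in stream water suggests competition, and only in the dried pair supports drying. If the compound is missing from both fractions, the spiked eluent will distinguish processing loss from poor elution. Good recovery throughout points back to field conditions, since filtration does not test passive uptake.

Please send us both lot numbers and the results, especially if the first pair fails. Meanwhile, report the four non-detects as inconclusive. For the repeat, place your own samplers beside the contractor's at the station that gave 15 ng/L, take bottle samples weekly and after rain, and send a spiked disk on the round trip to reveal transport losses.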